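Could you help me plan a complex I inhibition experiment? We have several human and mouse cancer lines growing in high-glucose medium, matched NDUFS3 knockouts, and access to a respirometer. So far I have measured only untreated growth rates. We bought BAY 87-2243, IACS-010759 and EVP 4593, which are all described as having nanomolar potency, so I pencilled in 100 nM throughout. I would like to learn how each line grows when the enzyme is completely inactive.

Set the dose separately for each line first. Published potencies can fall a hundredfold or more short of full blockade, and reduced growth would not alert you, because incomplete inhibition also slows cells.

1. Build a dilution series for each drug. For BAY 87-2243, bracket 1 µM in human cells and reach at least 20 µM in mouse cells. For IACS-010759, bracket 1 µM and 5 µM respectively, and for EVP 4593, 100 nM and 200 nM. These starting points apply only to culture and rest on too few lines to separate species from tumour type.

2. Optimize FCCP for each line. Record basal oxygen consumption, then add inhibitor, oligomycin, FCCP, and rotenone with antimycin A, in that order.

3. Calculate residual maximal respiration as (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate). Select the lowest concentration that brings this close to zero. This choice matters most. Do not base it on basal respiration, which can be lost while capacity remains.

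4. Prepare stocks to suit that concentration and verify solubility. At 0.1% DMSO, a 20 µM treatment calls for a 20 mM stock.

5. Treat parental and knockout cells for 72 hours, supplying pyruvate and uridine so that the knockouts can grow. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Inhibition of knockouts is off-target, however low the dose. A high dose that spares them passes this test.

6. Permeabilize parental cells and measure ATP synthesis. Your dose should collapse synthesis from pyruvate and malate while preserving synthesis from succinate.

Once a dose passes, the parental growth data answer your question. In this rich, supplemented medium, expect slower proliferation with little apoptosis. Widespread caspase activation would suggest another target, although that inference may fail if you later restrict nutrients.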